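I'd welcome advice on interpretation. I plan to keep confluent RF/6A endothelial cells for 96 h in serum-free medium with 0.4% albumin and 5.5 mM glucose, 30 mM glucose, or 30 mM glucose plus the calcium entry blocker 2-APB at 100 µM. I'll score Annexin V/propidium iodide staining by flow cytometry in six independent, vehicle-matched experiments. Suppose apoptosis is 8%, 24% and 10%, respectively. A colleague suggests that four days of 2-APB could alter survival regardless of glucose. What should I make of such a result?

Let's start with the numbers. High glucose adds 16 percentage points of apoptosis, and 2-APB removes 14. If four days of the drug were toxic, it would push apoptosis upwards and make us underestimate protection. If it simply prevented background death from serum withdrawal, it could remove at most 8 points, which is too few. To explain everything, it would have to cut apoptosis from any cause by nearly 60%. That is possible but less likely for prolonged exposure at 100 µM, and it would still be real protection, only less specific to glucose.

Now let's go through what else touches the cells. Vehicle, albumin and serum withdrawal are shared across groups. Albumin may bind some drug and glucose may complex its boron, but 100 µM drug cannot appreciably deplete 30 mM glucose. Annexin V needs calcium, but gets it from the staining buffer outside the cell, so blocking entry will not hide staining. The extra glucose does add about 25 mOsm, a modest rise that could contribute to the injury but cannot explain the difference between our two high-glucose groups.

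The more substantial limit is what 2-APB does besides blocking calcium entry. At this concentration it also affects IP3 receptors, several TRP channels and gap junctions. Those actions could contribute to protection, so they limit our claim about mechanism without undermining the observed rescue.

We should read this result as 2-APB preventing most of the excess apoptosis in high-glucose medium, roughly 14 of 16 points. Your colleague's concern is unlikely to overturn that. Adding 2-APB at 5.5 mM glucose would refine the estimate, and we would expect a value near baseline. We can describe the result as consistent with a role for calcium entry, while establishing that route would need a more selective inhibitor or a knockdown.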